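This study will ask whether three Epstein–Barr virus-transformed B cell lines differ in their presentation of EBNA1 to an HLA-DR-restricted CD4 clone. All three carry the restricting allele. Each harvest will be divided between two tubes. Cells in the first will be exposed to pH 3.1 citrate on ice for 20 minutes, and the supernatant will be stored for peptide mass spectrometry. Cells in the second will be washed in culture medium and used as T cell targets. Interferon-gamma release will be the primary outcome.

We will compare the lines directly, using background-subtracted responses to the medium-washed cells. Each well will contain 100,000 targets and 2,000 T cells, and interferon-gamma will be measured after 18 hours. Antigen-negative targets will define background, and responses will be kept below saturation so that differences remain visible.

Acid would matter if the treated cells became the targets. In lines of this kind, 20 minutes at pH 3.1 on ice removes T cell-detectable epitopes from class II as well as class I. A weak CD4 response straight afterwards would reflect the treatment and would say little about normal display. Here the harvest is divided before any acid is added, and the T cells meet only the untreated portion. Nothing done in the first tube can alter those targets, so they need no recovery period or stripping pilot.

Technical wells will be averaged within each harvest. We will treat independent harvests as replicates, account for assay day, and report the differences between lines with confidence intervals as differences in steady-state recognition.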